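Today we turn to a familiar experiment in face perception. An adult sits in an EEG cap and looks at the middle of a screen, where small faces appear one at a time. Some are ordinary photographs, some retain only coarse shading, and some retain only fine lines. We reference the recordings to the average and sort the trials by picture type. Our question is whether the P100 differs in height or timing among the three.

Fine lines at the center of gaze are what should catch your attention. Such detail evokes an early occipital negativity, which probably explains why high-pass faces can produce a trough at Oz, O1 and O2 while the other faces produce a P100.

Those are the customary measurement sites. Ask software for a maximum there and it may hand you a rebound or the last sample it searched. Discarding the midline leaves the trouble at O1 and O2. Pooling with lateral sites mixes positive and negative voltages for high-pass faces alone, which should shrink their peak and distort its timing. And an average of all conditions can look perfectly healthy, because two positives outweigh one negative.

So, first, plan on PO7 and PO8 throughout.

Second, and above all, look before you measure. Display each condition's grand average at all five electrodes, alongside scalp maps at roughly 100 ms. An electrode qualifies only if it shows a positive-going peak every time. Sign and shape decide this, never effect size. The evidence varies across laboratories, and with other filters, positions, references or ages, your plots may clear O1 and O2.

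Third, fix a single search interval with a margin around every peak. Begin with 60 to 140 ms and stretch it later as required. Within each person's condition averages, take the tallest local maximum at each electrode, noting its voltage and time. Expect no particular order, as laboratories differ on whether the high-pass peak is early or late, small or large.

Fourth, confirm by eye that each pick precedes the N170, the negative peak at P7 and P8 between 130 and 200 ms. Mark absent peaks and examine them for inversion. When picks crowd the boundary, enlarge the interval for every condition and rerun.

Finally, test both measures with spatial frequency and hemisphere as repeated factors. Remember that residual overlap can shift even a lateral peak, so earlier need not mean faster.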